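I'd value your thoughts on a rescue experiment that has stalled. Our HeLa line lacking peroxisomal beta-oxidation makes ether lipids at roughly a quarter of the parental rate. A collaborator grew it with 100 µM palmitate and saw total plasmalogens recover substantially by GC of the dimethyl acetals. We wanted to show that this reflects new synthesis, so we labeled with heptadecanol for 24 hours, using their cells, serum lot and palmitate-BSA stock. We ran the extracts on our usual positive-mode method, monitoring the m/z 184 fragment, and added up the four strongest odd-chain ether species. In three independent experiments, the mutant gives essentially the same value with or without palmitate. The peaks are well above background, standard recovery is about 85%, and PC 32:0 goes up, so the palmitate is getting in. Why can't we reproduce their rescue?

Your method is probably missing the lipids they rescued. The m/z 184 fragment detects choline lipids, whereas dimethyl acetals report all plasmalogens, which in HeLa cells are mainly PE. In HeLa cells lacking peroxisomal beta-oxidation, 100 µM palmitate can restore ether PE synthesis almost fully while leaving ether PC labeling unchanged. Why is unsettled, but palmitoyl species like your PC 32:0 may displace other PCs.

Reinject your existing extracts for PE(O-39:7), probably P-17:0/22:6, as your main readout. Check that P-17:0 paired with 20:4, 22:4 and 22:5 follows it (16:0, 16:1 and 18:1 will be weaker). In positive mode, P-17:0 species give a diagnostic fragment at m/z 378, while endogenous P-16:0 and P-18:0 give 364 and 392. Add a PE plasmalogen standard and avoid acid during handling. Alternatively, ask your collaborator to measure the 17:0 dimethyl acetal in your samples. Either way, subtract a matched unlabeled control for background.

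If labeled PE plasmalogens rise in the mutant, you have your evidence for new synthesis. Compare their level with both untreated and supplemented parental cells. Keep PC separate, because a sum understates the mutant's fold recovery, and palmitate lowers parental ether PC labeling, shifting your reference.

If only the unlabeled plasmalogens rise, especially P-16:0, palmitate may be supplying hexadecanol. Heptadecanol bypasses that step, so it would miss this less likely route. Test this with 100 µM carbon-13 palmitate, following label into the dimethyl acetals at 6 and 24 hours. Little incorporation despite a larger pool would suggest slower turnover.

If the unlabeled pool doesn't rise either, match their palmitate exposure time and label during the final 24 hours, since the total pool may take several days to recover.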